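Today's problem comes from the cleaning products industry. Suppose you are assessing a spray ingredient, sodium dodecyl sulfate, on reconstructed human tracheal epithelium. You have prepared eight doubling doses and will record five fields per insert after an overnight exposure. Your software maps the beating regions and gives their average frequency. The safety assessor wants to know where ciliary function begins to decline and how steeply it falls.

What would a destroyed culture look like to that software? Most people expect zero. Yet active area can nearly vanish in living tissue and then reappear at a lethal dose, complete with a respectable frequency. Drifting debris might be responsible, although the cause is unsettled. Since one pixel signal supplies both numbers, an area threshold can let the error through, and you understate toxicity.

You therefore need evidence from outside the camera. Sample the basal medium for lactate dehydrogenase, record your fields, rinse, measure resistance, and finish with resazurin. Express the blank-corrected signal as a percentage of the matched vehicle control. When it is under about 50% and another damage marker agrees, label the insert cytotoxic and take it out of both curves. A leaky barrier alone is not enough. If an insert is alive but barely moving, keep its area value, because that is the impairment you came to measure.

The evidence for this rule is slim, so settle your cutoff using pilot histology and see whether 30% or 70% changes your answer.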